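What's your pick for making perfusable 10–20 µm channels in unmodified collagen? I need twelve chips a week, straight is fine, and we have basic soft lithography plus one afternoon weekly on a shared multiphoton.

I'd cast the collagen around fine wire and pull it out. For straight channels it's cheap, gives round lumens, and lets you make twelve chips in a batch without depending on the multiphoton.

Make a PDMS chamber with a gel span of about 1 mm between two reservoirs, with guide grooves holding the wire at least 50 µm above the glass. After plasma bonding, coat with 2 mg/mL dopamine in pH 8.5 Tris for an hour, then rinse and dry, so the collagen stays anchored. Soak 15 µm tungsten wire in 1% BSA for an hour to help it release, thread it and tape it taut.

Inject cold, neutralized collagen at 4 to 6 mg/mL and gel for 45 minutes at 37°C in a humid box. Fill both reservoirs before withdrawing the wire, so liquid follows it in, and pull slowly along its axis. Check flow with 1 µm beads under 5 to 10 mm of head. Cast sixteen to get twelve while you're learning, and glue a tab to each wire, because handling is the fiddliest part.

Pulled glass fibers are a good substitute if the wire keeps kinking, though any taper will carry into the lumen. Laser ablation is better when you need branches or many closely spaced channels. Otherwise, spend your multiphoton afternoon checking lumen diameters by second harmonic imaging.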